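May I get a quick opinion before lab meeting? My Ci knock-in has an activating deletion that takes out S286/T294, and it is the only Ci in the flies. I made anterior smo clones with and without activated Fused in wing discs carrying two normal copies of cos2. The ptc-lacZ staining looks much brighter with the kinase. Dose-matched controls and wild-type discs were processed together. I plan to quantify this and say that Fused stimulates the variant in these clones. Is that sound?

Yes, go ahead. Losing a site cluster becomes a trap when Cos2 is removed, because Fu may then inhibit even a hyperactive deletion. Your clones retain Cos2, so you can read the increase at face value. Divide clone intensity by the border intensity of the wild-type discs processed alongside them. Subtract activity without Fu from activity with Fu, test the difference two-sided, and show the dose-matched control beside it. If the increase holds, report that Fu stimulates your variant in smo clones with Cos2 present.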